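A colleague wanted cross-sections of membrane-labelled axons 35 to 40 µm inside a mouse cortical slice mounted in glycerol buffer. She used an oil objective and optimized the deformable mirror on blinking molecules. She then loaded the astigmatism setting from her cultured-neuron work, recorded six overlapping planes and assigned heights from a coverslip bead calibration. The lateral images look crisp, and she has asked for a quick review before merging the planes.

Height is encoded in each spot's width difference, wx − wy, and the ellipticity produced by a given astigmatism weakens with depth. Even in glycerol, higher-order spherical aberration survives mirror correction. Her spots are probably too round, so the bead calibration will flatten each plane into a slab. Recalibrating cannot restore the lost sensitivity.

She should record again with stronger astigmatism, chosen as follows.

1. Keep the coverslip curve of wx − wy against z as the target.
2. Simulate the point spread function at each imaging depth, using her numerical aperture and the oil and sample indices.
3. Refocus and remove only the modes her mirror corrects.
4. Add trial astigmatism amplitudes, fit the spots with her usual software and tabulate the amplitude that best reproduces the target.
5. Measure depth, correct the aberrations and apply the tabulated amplitude.

After drift and focal-shift correction, neighbouring planes should agree and axons should look hollow, although this does not prove that their diameters are accurate. Crisp lateral images say nothing about z.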